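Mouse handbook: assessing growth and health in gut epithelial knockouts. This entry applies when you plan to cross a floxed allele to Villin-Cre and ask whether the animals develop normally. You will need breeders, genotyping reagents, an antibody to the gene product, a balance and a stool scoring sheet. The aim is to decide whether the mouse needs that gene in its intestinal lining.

1. Select the driver by stock number or allele, rather than by availability. For Lsd1, complete epithelial deletion with JAX 021504 produces poor weight gain and usually diarrhea, while knockouts from a line that leaves patches intact can seem healthy.

2. Stain small intestine and colon for the target protein, including Cre-negative littermates as the reference. Inspect the length of the tissue for expressing crypts. Do this for every new allele, since deletion efficiency can vary between them. A deletion PCR band is insufficient because a fraction of cells can produce it.

3. If patches remain and the mice are well, record that partial loss is tolerated. Those animals cannot show that the gene is dispensable, because part of their epithelium still has it.

4. Raise small cohorts with the current driver and a fully deleting driver in parallel, each with littermate controls, because results differ between labs. Compare weight and stool from 2 to 12 weeks. A deficit with only one shows that the choice matters here.

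5. Make the driver with complete deletion on staining your default for whole-animal work.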